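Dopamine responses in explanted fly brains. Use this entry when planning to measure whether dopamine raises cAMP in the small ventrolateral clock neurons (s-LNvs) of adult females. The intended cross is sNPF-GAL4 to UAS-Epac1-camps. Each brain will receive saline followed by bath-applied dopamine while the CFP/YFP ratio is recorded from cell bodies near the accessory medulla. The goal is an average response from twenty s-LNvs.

The sensor depends on sNPF-GAL4, and in at least one such line adult s-LNvs are almost never visible, although maps predict four per hemisphere.

1. Before preparing for live work, cross your stock to 40xUAS-mCD8::GFP and stain about five female brains for GFP and PDF. Use females because counts may differ between the sexes.
2. Pick out the small PDF-positive cell bodies, then score their GFP. Starting from the green channel invites mistaking a neighbor for an s-LNv.
3. Inspect the mushroom bodies. If they are bright, the cross and GFP stain are sound, and repeating them is unlikely to fill the gap.
4. If about four cells label per side, repeat with Epac1-camps, since a stained reporter does not guarantee a usable live signal. Verify recorded cells afterward with PDF staining.
5. Divide twenty by your usable cells per brain to estimate dissections, because the map could badly understate the work.
6. If the count is near zero, validate PDF-GAL4 with the sensor and record from its small cell bodies.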